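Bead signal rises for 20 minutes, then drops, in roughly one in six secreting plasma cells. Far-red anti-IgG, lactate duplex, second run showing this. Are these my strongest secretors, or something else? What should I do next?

They may be your strongest secretors showing the hook effect, but in this duplex dye loss is also a serious candidate. In a hook, IgG exceeds the beads' capture capacity, so free IgG competes for the detection antibody and pulls fluorescence off the beads. In dye loss, some mouse B cells destroy Alexa Fluor 647 signal when the lactate mix is present, probably by oxidation. Other far-red dyes may be unaffected. A cell that merely stopped secreting or died would usually give a plateau.

Check whole-droplet far-red intensity in your existing traces first, since the bead-to-background ratio can hide dye loss. With a hook, signal moves from the beads into solution while the total stays roughly constant. Hooking droplets should also have the steepest initial rise and peak near the maximum of your calibration curve, with faster cells turning over earlier. With dye loss, the total falls, typically by over a tenth, while empty neighbours stay flat.

Lactate bleed-through can also raise the background and depress the ratio, which spectral correction addresses. Bleaching is less likely because it should affect all droplets, but do look at a few images for bead lines breaking up or leaving focus.

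Next, run the same cells with and without lactate reagents. A true hook should persist without them, whereas dye loss should disappear. Also run cell-free droplets with purified IgG from about 1 nM to 1 µM, with and without the lactate reagents plus a high lactate concentration. This locates the hook and tests direct interference, but cannot reveal fading that needs cells.

If it is dye loss, report the affected fraction with IgG marked unmeasurable, and take population rates from the kit-free run. Test any replacement dye with live cells.

If it is a hook, keep these cells and calculate their rates from the early rise only. Image every 2 to 3 minutes for the first 20 minutes, load promptly with cold, freshly washed cells, and report a lower bound wherever you have fewer than three rising points. Make sure your script doesn't reject these traces, since that would remove your best secretors.

If you need a longer window before the hook, increase bead capacity and detection antibody together about twofold, or use larger droplets. Both cost some sensitivity to weak secretors and require recalibration.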